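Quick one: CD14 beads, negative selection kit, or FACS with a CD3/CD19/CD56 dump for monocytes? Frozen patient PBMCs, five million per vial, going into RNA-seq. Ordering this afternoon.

I'd use FACS, adding positive monocyte markers to the dump, which alone would leave dendritic cells and other contaminants. Sorting also removes dead cells, a major source of variation between thawed patient samples.

Order CD3, CD19 and CD56 in one color, plus CD14, CD16, HLA-DR, a viability dye and Fc block. Add CD66b to the dump if low-density granulocytes are likely. Gate live, dump-negative singlets, then HLA-DR and CD14 versus CD16, keeping the HLA-DR gate generous because expression can fall in sick patients.

The alternatives suit different situations:

- CD14 beads are best if sorter access is limited and classical monocytes are your interest. They are fast and usually give over 90% purity, but lose many nonclassical cells.
- Negative selection is best if you also need untouched cells for functional assays. Purity varies after thawing, and many kits remove CD16-positive monocytes.

Budget for roughly 100,000 to 400,000 sorted monocytes per vial, enough for a low-input library. Add DNase I for the thaw and a micro-scale RNA kit to today's order. Stain cold, use a 100 µm nozzle, then pellet and lyse promptly. Try a healthy donor vial first, and mix patient groups across sort days.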